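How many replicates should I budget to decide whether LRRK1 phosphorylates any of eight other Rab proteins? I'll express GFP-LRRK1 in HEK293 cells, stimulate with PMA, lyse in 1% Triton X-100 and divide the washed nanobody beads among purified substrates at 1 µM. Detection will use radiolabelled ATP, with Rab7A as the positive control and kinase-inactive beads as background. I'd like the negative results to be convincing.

People often worry that phospho-antibodies differ in sensitivity between substrates, but your radiolabel removes that issue.

Before counting replicates, consider that every negative will rest on an extracted enzyme being fit to do its job. Isolation can deliver the expected quantity of protein with only part of its activity. Repeating the preparation repeats that loss, so the results may agree closely and still all be too low.

In your panel, a weakened kinase might label Rab7A well enough to pass as a positive control while a poorer substrate sinks into the background. With a healthy LRRK1 band in every lane, you would cross that Rab off with undeserved confidence.

Your lysis step invites this outcome. Immunoprecipitates from 1% Triton contain the usual amount of LRRK1 but have low activity on Rab7A, whereas those from 0.3% CHAPS or 1% digitonin come closer to recombinant enzyme. Loss of an active multimer might explain it, though this remains a guess, and I would suspect that other substrates are affected too.

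Budget first for a pilot comparing Triton with 0.3% CHAPS on matched cells, with no Triton in the washes and recombinant LRRK1 as a reference. Check Rab7A labelling per unit of kinase, then use the scatter among about three independent CHAPS preparations to estimate the replicates needed for the weakest signal you care about. Save Triton for follow-up blots of cellular Rab7A, which CHAPS extracts only half as well.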